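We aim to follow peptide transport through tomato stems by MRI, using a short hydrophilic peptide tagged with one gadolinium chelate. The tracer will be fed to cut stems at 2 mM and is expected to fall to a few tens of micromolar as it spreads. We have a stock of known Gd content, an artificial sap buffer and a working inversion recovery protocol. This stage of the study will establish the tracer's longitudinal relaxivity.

The primary analysis will estimate relaxivity at each concentration. One regression across all standards would mainly describe the feed solution. If the peptide self-associates there, slower tumbling could make its relaxivity around twice that of the diluted tracer.

We will prepare eight standards from 0.02 to 2.5 mM Gd, roughly evenly spaced on a log scale, and measure them at the imaging field and temperature. Artificial sap and the two lowest standards will be prepared in triplicate, because blank error is magnified as concentration falls.

Each standard will yield r1 = [1/T1(standard) − 1/T1(sap)]/c, with T1 in seconds and c in mM. We will display these estimates and their uncertainties against log c.

If they agree within error, we will report an ordinary slope. If they increase, we will tabulate them by concentration and assign the dilute plateau to unassociated tracer. Should no plateau emerge, the lowest dependable estimate will be labeled a probable upper bound.

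Few conjugates have been examined for this behavior, so ours may show none. Relaxivity within living stems will need separate validation.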